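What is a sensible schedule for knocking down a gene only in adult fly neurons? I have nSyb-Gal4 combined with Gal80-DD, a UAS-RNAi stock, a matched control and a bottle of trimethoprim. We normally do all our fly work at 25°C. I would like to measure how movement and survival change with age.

Use two temperatures: 18°C with trimethoprim from the cross until eclosion, then 25°C without it. If development happens at 25°C, the stabilized repressor leaves enough Gal4 working that adults can emerge already sick, and their early deaths will resemble fast degeneration. Cooling probably reduces Gal4 output and may help during the stages that do not feed.

Mix 0.29 g of solid drug per liter into food at 50°C to make 1 mM. It keeps for a week, covered, at 4°C. Budget three weeks for development and treat the control cross identically.

Your key checkpoint is the first day of adulthood, when both genotypes should climb equally well. Test at least five sets of 10–15 males each, and repeat weekly. Also look for a cellular defect caused by your RNAi, in larvae from all four drug and temperature combinations and in young and old adults. Good eclosion and an undetectable reporter can both hide leak.

The evidence covers few genotypes, so try yours at small scale, and expect a little residual developmental knockdown.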